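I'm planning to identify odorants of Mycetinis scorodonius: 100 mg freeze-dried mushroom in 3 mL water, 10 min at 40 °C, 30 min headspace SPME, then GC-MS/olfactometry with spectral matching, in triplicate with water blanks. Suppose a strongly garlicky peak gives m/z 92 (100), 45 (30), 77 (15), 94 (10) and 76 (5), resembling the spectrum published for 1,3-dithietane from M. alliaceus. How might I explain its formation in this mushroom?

Before drawing a pathway, I want to check that the spectrum fits the name. The ions at 92 and 94 support C2H4S2, but isomers share that formula. A ring of alternating CH2 and sulfur should split readily into thioformaldehyde, giving a strong m/z 46, which isn't listed. Instead I see 77, a methyl loss, which is awkward for a ring without a methyl group. Methyl dithioformate, HC(=S)SCH3, naturally gives both 77 and 45 (HCS+). That is a substantial mismatch, and the published assignment could share the error unless it was checked against a standard.

Next I wonder what the handling does. Freeze-drying damages membranes while largely preserving enzymes, so adding water and holding at 40 °C starts the garlic chemistry. In these mushrooms, γ-glutamylmarasmine loses its glutamyl group, and a C–S lyase cleaves the resulting marasmine to CH3SCH2SOH. Two of these condense to the thiosulfinate marasmicin, CH3SCH2S(O)SCH2SCH3.

The vial and septum are unlikely sources of so strong a peak, and the water blanks cover them. However, the fibre could concentrate marasmicin or related precursors and deliver them to a hot inlet, where thiosulfinates readily decompose. Blanks contain no precursor, so they would miss this, and the sniffing port also sits downstream. Some or much of the peak could therefore form during analysis.

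My likeliest reading is that the peak is methyl dithioformate, so I wouldn't propose a route to 1,3-dithietane. Marasmicin can undergo the usual thiosulfinate elimination, giving CH3SCH2SOH and CH3SCH=S, which is exactly this compound. I would confirm it by comparing spectrum, odour and retention on two columns with synthesized material, ideally of both isomers. I would then lower the desorption temperature and try cool on-column injection of a cold extract to see whether it exists before injection, using an enzyme-inactivated sample to test the enzymatic origin.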